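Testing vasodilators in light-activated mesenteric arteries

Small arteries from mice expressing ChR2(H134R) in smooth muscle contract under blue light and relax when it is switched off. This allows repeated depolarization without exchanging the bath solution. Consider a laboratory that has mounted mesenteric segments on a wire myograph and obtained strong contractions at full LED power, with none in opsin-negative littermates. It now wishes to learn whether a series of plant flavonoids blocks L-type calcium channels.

The correct intensity is one at which a known L-type blocker abolishes contraction. Bright light produces nearly full force despite such block, apparently because calcium enters through ChR2, so active compounds can be missed. Opsin-negative controls cannot reveal this.

Measure 470 nm irradiance at the vessel. Record seven-minute responses from 0.01 to 7 mW/mm², with closely spaced points below 0.2. Repeat in 1 µM nifedipine, which should nearly abolish KCl contraction. Fit each series to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 the midpoint, and s the slope. Find the highest intensity at which 1 − T(nifedipine)/T(control) is at least 0.95, and screen below it on fresh segments, accepting the smaller force. Always include nifedipine, and reduce the light if substantial contraction persists.

Prolonged light above roughly 0.1 mW/mm² can also alkalinize the cells, so higher settings require evidence of stable intracellular pH. That figure rests on aorta from one mouse line. Mesenteric vessels may need about threefold more light and require their own calibration. Finally, check compound photostability and confirm hits by recording calcium currents.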